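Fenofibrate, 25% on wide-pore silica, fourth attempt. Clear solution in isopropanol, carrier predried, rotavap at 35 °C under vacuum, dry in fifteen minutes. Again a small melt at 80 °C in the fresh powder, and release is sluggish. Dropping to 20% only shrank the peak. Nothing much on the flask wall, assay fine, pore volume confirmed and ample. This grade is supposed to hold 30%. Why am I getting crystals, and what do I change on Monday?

My best bet is that you're evaporating too cold. Fenofibrate is only modestly soluble in cool alcohols, so it probably crystallises before it gets into the pores, whereas hot solvent keeps it dissolved longer. A melt at 80 °C means ordinary external crystals, since confined ones melt lower. The 30% rating assumes the drug gets inside.

On Monday, stay at 25% and switch to ethyl acetate, which tends to leave fewer crystals: 2 g of drug and 6 g of silica in 100 mL. Rotate at about 50 rpm, vented at atmospheric pressure, and boil it off at 77 °C. The heat matters more than the solvent, and a hot bath under vacuum won't do, because pressure sets the boiling temperature. Once no liquid is visible, dry below 10 mbar for 30 minutes. Then check residual solvent, DSC, diffraction and non-sink release.

To rescue your existing powder, heat a gram at 95 °C for an hour, stirring once, so the molten drug wicks in. Cool it dry. If the peak goes and release improves, treat the rest likewise. Check again after a few days, ideally by diffraction too, because external fenofibrate can linger as a supercooled liquid and look deceptively good.

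Other routes are melting the dry blend, or adding drug in dichloromethane or acetone at about 200 mg/mL dropwise with mixing, keeping each portion below 80% of the pore volume and drying between portions.

The other possibility is that 25% exceeds what this surface can keep amorphous, since fenofibrate is very mobile at room temperature and can crystallise inside wide pores. Suspect that if the peak returns after hot loading or a broader one appears around 60 to 65 °C. Only then drop to 15 to 20% or use a silica with narrower pores and more surface area.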